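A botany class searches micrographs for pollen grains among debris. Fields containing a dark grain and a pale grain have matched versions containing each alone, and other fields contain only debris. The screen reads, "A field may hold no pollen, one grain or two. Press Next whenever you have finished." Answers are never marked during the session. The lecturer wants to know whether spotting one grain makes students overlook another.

**1. The screen says a field may hold no pollen. Why does that matter?**

It makes stopping reasonable even before a first find. Trouble arises when people receive no feedback and are promised at least one target. They persist until they find it, which lifts single-target accuracy while doing little for pairs, so the apparent cost of a first find grows. These students received no such promise, and the lecturer can analyse the data as collected.

**2. What should the lecturer calculate?**

For each student, multiply the hit rate for lone dark grains by the hit rate for lone pale grains. This predicts how often both would be found if detections were independent. Subtract the proportion of two-grain fields in which both were actually found. The difference estimates subsequent search misses.

**3. How should a reliably positive average be read?**

It has its usual meaning: students find pairs less often than their performance on single grains predicts. The lecturer should report it with its uncertainty, the component accuracies and the screen's wording. No correction or repeat session is needed.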